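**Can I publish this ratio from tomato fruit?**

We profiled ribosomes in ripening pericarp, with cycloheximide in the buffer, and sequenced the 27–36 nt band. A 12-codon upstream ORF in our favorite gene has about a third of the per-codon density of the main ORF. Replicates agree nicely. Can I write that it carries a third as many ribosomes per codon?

**Best answer:** State your size window, and say the true ratio is probably higher, if perhaps only slightly. Even with cycloheximide, ribosomes with vacant A-sites leave 21–25 nt footprints, which your band excluded. They are usually a minority but can be enriched near start codons, and your entire uORF lies near one. Results differ between labs and this bias hasn't been tested directly, so check in tomato. Collect 20–38 nt, confirm that the short reads are periodic, and compare the ratio from long reads alone with that from both classes combined.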